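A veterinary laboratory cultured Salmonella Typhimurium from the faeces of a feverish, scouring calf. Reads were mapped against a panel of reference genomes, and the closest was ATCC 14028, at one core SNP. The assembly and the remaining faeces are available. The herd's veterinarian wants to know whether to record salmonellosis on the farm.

Record a provisional case, and judge its origin from handling records, accessory genes and herd exposures. SNPs count mutations accumulated since a common ancestor, wherever the cells lived. A bench contaminant has had little time to accumulate any. The same can hold for ATCC 14028 descendants in livestock, possibly because they escaped recently. Both histories therefore predict a near-exact match, and one SNP cannot choose between them. Ask whether the laboratory handled that strain alongside the faeces, look for engineered markers or newly acquired plasmids, and have a fresh sample cultured elsewhere.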